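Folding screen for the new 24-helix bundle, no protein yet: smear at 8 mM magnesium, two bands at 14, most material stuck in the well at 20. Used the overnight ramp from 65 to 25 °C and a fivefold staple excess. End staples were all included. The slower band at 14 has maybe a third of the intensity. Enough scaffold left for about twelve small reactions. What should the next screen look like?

I'd centre the next screen on 12 to 14 mM magnesium and test the end staples at the same time. My best bet is that the slower band is a dimer formed by blunt-end stacking, which would also explain the aggregation at 20 mM. The smear at 8 mM probably reflects incomplete folding.

Use eight reactions first. Run 10, 12, 14 and 16 mM with the end staples left out, then 12 and 14 mM with end staples carrying four or five thymidine overhangs, if you have them. Add 12 and 14 mM with the original full set as controls. If you have no tailed staples, save those two reactions and order them only if omission helps. Keep the overnight ramp and fivefold excess for now, with 20 µL reactions at 10 to 20 nM scaffold.

Run everything on 1.5 to 2% agarose in 0.5× TBE with 11 mM magnesium chloride, at about 70 V for two to three hours in an ice bath, alongside bare scaffold. If omitting the ends collapses the two bands into one sharp, fast band, stacking was the problem. Omission can leave the ends frayed, so use tailed staples if you need the full rigid length.

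If the slower band persists, suspect misfolding or staple-bridged dimers. Spend the remaining reactions at the best magnesium concentration, comparing a slower ramp (65 °C for 15 minutes, then 60 to 40 °C at one to two hours per degree), tenfold staple excess, and both together. If none helps, check the design for staples that lack a good continuous binding stretch.

Before starting, cut out both bands from any leftover 14 mM sample and look at them by negative-stain TEM. End-to-end pairs indicate stacking, whereas malformed single bundles point to folding. If the fast band looks good, gel-purifying it will give you usable material in the meantime.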